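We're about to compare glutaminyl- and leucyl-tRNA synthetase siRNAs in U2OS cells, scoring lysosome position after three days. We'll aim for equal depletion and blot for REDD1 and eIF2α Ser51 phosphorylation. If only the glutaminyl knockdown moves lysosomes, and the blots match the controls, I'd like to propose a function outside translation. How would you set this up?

Your two knockdowns differ in their effect on translation even at equal depletion. In these cells, losing the glutaminyl enzyme can reduce synthesis by some 70%, while losing the leucyl enzyme leaves it intact, and your blots will not separate the two. I suspect that uncharged tRNA stays too scarce to alert GCN2 and that REDD1 breakdown gradually adjusts.

Plate extra wells for both knockdowns and non-targeting siRNA. On imaging day, label them for two hours with [³⁵S]methionine/cysteine in complete medium with serum. For background, add 100 µM cycloheximide to separate wells half an hour ahead. Count acid-insoluble label, correct for cell number, subtract background, and divide by the non-targeting value.

Where synthesis is down, find out whether that alone moves lysosomes. I would match the deficit with cycloheximide for all three days, refreshing drug and medium each day, and check the outcome with lactimidomycin. Budget for that comparison in the glutaminyl arm now, and pursue a separate function if the inhibitors fail to mimic it.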